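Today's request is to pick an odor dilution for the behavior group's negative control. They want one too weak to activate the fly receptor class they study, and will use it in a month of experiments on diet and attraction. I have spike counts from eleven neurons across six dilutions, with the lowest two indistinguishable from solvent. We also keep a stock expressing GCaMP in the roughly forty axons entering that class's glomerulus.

Ordinarily I would pick the strongest dilution without significant spiking, but that could hand them a control the brain detects. An extra spike per neuron can vanish in eleven recordings and still stand out when forty axons are read together.

So I'll use the confidence intervals and the curve's lower end to estimate a plausible rate increment at each candidate. Dividing by the across-trial standard deviation and multiplying by √40 gives the pooled d′. A single-cell value of 0.3 would become almost 2, before losses to shared noise and optics.

That justifies imaging both candidates and further dilutions. I'll outline the terminals as one region, average ΔF/F across presentations in each animal, and find where the dose-dependent signal sinks into the solvent response. The control goes comfortably below that, ideally checked in projection neurons. There is too little evidence for a standard safety margin, and dilutions don't transfer between olfactometers, so I'll borrow their delivery system.

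If diet shifts the calcium curve, I'll want firing curves on both diets before crediting the receptors. The terminals themselves might have changed.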